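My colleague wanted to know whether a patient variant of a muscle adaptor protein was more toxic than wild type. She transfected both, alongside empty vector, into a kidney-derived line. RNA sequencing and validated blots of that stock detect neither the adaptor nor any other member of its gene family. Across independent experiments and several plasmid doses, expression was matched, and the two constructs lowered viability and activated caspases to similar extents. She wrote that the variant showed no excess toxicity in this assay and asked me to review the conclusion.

A line that lacks one protein can still make a paralog with the same function. When that paralog is abundant, transfected wild type may raise the combined activity enough to kill cells, and a variant with its own toxicity then looks no worse. That situation calls for repeating the comparison with and without paralog knockdown.

Here, however, the whole gene family is undetectable in the stock she used, at both the RNA and protein levels. There is no paralog to add to the wild type's activity and nothing for an siRNA to deplete. Her direct comparison is the right design.

She should finish the usual analysis by dividing each readout by its empty-vector control, comparing variant with wild type at matched expression, and reporting the difference with a confidence interval across independent experiments. Her conclusion stands as worded. It properly stops short of calling the variant benign in muscle, a question better addressed by comparing patient-derived cells with corrected controls. I recommended that she go ahead with the write-up.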